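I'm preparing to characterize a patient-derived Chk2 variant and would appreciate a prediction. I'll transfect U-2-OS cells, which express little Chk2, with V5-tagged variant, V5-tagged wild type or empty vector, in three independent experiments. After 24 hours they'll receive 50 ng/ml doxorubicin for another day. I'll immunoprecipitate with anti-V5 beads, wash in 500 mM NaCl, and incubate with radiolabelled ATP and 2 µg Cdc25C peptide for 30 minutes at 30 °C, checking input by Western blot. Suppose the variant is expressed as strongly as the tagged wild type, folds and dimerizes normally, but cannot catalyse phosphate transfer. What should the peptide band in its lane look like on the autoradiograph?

The peptide band should be absent or very faint, close to the empty-vector lane and far weaker than the strong band from tagged wild type. The Western blot should show similar amounts of the two V5-tagged proteins.

The band appears only when a kinase on the beads transfers labelled phosphate from ATP to the Cdc25C peptide. Doxorubicin damages DNA and activates ATM, which phosphorylates Chk2 on Thr68 and promotes dimerization. Wild type then autophosphorylates and becomes fully active. Your variant can go through the early steps, and may well be phosphorylated on Thr68, but it cannot label the peptide.

Because it dimerizes normally, it is reasonable to wonder whether it could bring down endogenous wild-type Chk2 and borrow that activity. To produce a band approaching wild type, a substantial share of the precipitated variant would need an active partner that stayed bound through the washes. Your conditions work against that. The cells have little Chk2 of their own, so the transfected protein should be in large excess and pair mostly with itself. Chk2 dimers also tend to separate after activation, and an inactive partner is poor at activating the endogenous subunit, since that step relies on phosphorylation within the dimer. The 500 mM NaCl wash further reduces loosely associated kinases. At most, I would expect a trace of extra signal on a long exposure.

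For each of the three experiments, quantify the peptide band within the linear range, subtract the empty-vector signal and normalize to the V5 protein. The variant should come out near zero relative to wild type, which, with equal protein present, indicates a loss of kinase activity.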